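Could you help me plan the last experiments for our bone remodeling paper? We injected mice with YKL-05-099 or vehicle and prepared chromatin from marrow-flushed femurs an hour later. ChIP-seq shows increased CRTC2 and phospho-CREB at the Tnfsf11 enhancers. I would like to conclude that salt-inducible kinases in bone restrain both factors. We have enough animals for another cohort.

Your drug can raise parathyroid hormone (PTH), which could itself generate that phospho-CREB signal. Laboratories disagree about this rise, so measure PTH in your mice from 30 minutes through 24 hours, including one and three hours.

Repeat the ChIP with matched vehicles, separately timed PTH injections, and the structurally unrelated inhibitor SK-124, confirming that it recruits CRTC2 without raising PTH. Changes shared by both inhibitors probably reflect the kinases. Changes seen only with PTH and a PTH-raising drug are probably hormonal, and should disappear when you block the receptor.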